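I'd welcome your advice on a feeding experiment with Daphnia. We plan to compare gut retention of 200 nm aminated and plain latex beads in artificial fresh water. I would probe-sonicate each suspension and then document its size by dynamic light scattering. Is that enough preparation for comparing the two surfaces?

First compare vortexed and sonicated halves of each fresh suspension by light scattering, immediately and with matching bead-free blanks. Cup-horn sonication aggregates Magsphere's roughly 50 nm aminated polystyrene in RPMI 1640 with 5% fetal bovine serum, while its plain beads stay mostly single. Your system might behave differently, but similar clumping would confuse size with surface. Seek one main peak near 200 nm and a polydispersity index (size spread) of about 0.2 or less. For each bead type, vortex if that suffices, and keep the probe only where it improves dispersion.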